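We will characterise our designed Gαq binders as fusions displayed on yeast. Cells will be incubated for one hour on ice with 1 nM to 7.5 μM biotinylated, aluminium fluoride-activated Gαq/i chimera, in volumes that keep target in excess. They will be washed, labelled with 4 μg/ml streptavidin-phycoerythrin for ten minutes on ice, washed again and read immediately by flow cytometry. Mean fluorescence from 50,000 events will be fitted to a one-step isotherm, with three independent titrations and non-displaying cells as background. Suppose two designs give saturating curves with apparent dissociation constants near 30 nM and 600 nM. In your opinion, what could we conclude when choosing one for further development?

The washes and streptavidin incubation remove free target, allowing complexes to dissociate. At a rough association rate of 10⁵ per molar per second, the half-lives would be four minutes and twelve seconds, so losses could be substantial, although cold and multivalent streptavidin capture may reduce them. However, first-order dissociation removes the same fraction at every concentration, lowering the plateau without moving the midpoint. Density-dependent capture could distort the curves somewhat, but is unlikely to manufacture a twentyfold gap.

Ice also slows equilibration. An hour should suffice at ordinary association rates, and any shortfall would mainly make the tighter binder look weaker, understating its advantage.

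Aluminium fluoride activation is reversible, so it belongs in the buffers along with magnesium and GDP. Both designs see the same activated, biotinylated preparation, so an inactive fraction would scale both constants similarly. Target excess prevents depletion, while saturation above the non-displaying background argues against simple sticking.

The 30 nM design can reasonably be judged the tighter binder, by roughly twentyfold under these conditions, and is the one to advance on affinity. The values remain apparent constants for displayed proteins on ice, and plateau brightness should not be used for ranking. Soluble binding to native Gαq and selectivity are the natural next measurements.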